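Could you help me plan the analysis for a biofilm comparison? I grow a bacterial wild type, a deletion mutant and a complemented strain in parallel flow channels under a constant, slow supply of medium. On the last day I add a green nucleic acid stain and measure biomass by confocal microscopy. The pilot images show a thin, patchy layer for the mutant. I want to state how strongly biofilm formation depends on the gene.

First establish whether that layer is attached. Slow flow can leave planktonic cells on the surface, and their signal can disguise a nearly complete defect as a modest one. Extra replicates will repeat the error.

1. Grow spare wild-type channels and step up their flow. Choose a rate and duration that clear drifting cells and leave stable biomass without ripping established structures. There is no universal setting.
2. Give every experimental channel exactly that flush, in complete medium at growth temperature. This step matters most. Note its duration and rate in ml/h.
3. Photograph matching fields in transmitted light before and after, to see how much leaves.
4. Restore the growth flow, stain with SYTO 9 and propidium iodide, and quantify retained biomass and the membrane-damaged fraction.
5. Confirm that the wild type remains intact, the mutant grows in liquid medium of the same recipe, and the complemented strain withstands flushing.

Viable material that stays supports reduced biofilm formation. Describe whatever leaves as loosely associated cells, bearing in mind that it could include fragile biofilm.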